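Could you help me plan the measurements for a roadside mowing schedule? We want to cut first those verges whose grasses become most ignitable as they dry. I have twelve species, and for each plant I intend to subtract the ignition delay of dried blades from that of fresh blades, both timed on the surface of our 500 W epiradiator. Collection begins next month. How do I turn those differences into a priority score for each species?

Your score depends on both delays being measurable. On the disc surface, fresh and dried blades may both ignite at once. Subtraction would then leave handling noise and wrongly suggest that drying does not matter.

Begin by weakening the heating. Support the blades on 2-mm mesh about 1 cm above the disc, with 370–400 °C measured at the unloaded mesh and vertical airflow at 0.1 m/s. This should give delays of roughly one to four seconds. Support for these settings is thin, so rehearse before collection. Increase the gap until your finest dried blades clearly outlast placement, confirm that your wettest still flame, and lock it.

Test fresh leaves within 48 hours of sealing them, and dry their partners at 70 °C for at least 48 hours. Film 0.2 g portions of 2-cm lengths.

Then average fresh minus dry delay within species, with confidence intervals, and report the dry delay and moisture content alongside. Use broad priority groups, and check them against whole-plant burns before changing the schedule.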